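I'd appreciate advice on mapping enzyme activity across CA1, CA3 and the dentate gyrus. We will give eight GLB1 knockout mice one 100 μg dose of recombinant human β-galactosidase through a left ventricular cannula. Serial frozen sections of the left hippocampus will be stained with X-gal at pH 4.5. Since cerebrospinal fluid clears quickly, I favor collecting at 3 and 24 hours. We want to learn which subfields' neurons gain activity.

An X-gal map records where enough active enzyme is present at collection to produce visible blue. In your system, that means around vessel-like structures at 3 and 24 hours, and in hippocampal neurons at 48. Perhaps the enzyme travels slowly, or perhaps it enters neurons early and takes time to become detectable. Either way, fluid turnover is a poor guide, and your schedule could make successfully supplied neuronal layers look empty.

Build the map around 48 hours. Nobody should treat that figure as exact, since the underlying images are unquantified, so run a pilot first. Collect two or three dosed knockouts at one day and two or three at two days. Stain matched levels through all three subfields together, using a neuronal marker and including wild-type and untreated knockout sections.

Should dosed tissue be wholly blank while wild-type tissue stains, inspect the cannula and enzyme. Should only vessels stain on both days, explore 72 to 96 hours, which may or may not help. Retain 24 hours if neurons already stain then. If they stain only at 48, collect all eight mice at 48 hours.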